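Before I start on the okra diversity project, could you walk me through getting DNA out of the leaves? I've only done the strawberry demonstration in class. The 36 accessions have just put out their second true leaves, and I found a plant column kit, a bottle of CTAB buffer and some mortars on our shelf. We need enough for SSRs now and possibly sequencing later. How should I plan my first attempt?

Start with four spare leaf samples, trying each with both methods. I'd expect CTAB to win because okra's mucilage clogs columns. If the kit is Norgen's CTAB-based one, try its ten-minute lysis at both 25 and 65 °C. Cooler lysis can improve its yield, possibly by dissolving less mucilage, though okra may differ. Shading seedlings for a day or two beforehand reduces starch.

For the CTAB method, grind 50 mg of young leaf in 1 mL warm CTAB with 2% PVP, then incubate at 65 °C for 30 minutes. With supervision in a fume hood, mix with equal chloroform:isoamyl alcohol (24:1) and spin at 12,000 g for ten minutes.

Transfer the top layer, add half a volume of 5 M NaCl and one volume of isopropanol, and spin again. Wash the pellet with 70% ethanol, air dry, and dissolve in 50 µL TE with RNase.

Choose whichever method gives an intact gel band and a working SSR. If it's slimy, halve the tissue. Freeze spare leaves for sequencing.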